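Dear student,

Yeast grown on ethanol drives its ADH2 promoter hard. Let it exhaust the glucose in minimal medium and turn to the ethanol it has made, however, and the promoter is feeble, possibly because the cells can no longer make much protein.

Something comparable happens in nematodes. Three hours at 31°C produces large stress granules in the gonad core of worms raised at 20°C, but seldom in those raised at 24°C, perhaps through acclimation. In neither organism can you predict the response from present conditions alone. You must know what came before, which brings me to your proposal.

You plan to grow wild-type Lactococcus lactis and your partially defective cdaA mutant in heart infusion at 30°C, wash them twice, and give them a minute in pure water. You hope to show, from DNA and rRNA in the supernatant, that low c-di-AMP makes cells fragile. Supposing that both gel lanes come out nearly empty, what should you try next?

Your bacteria also arrive with a past. Heart infusion occupies the place of the yeast's glucose phase or the worms' warm upbringing, and lysis is the response that may be muted. The resemblance is one of pattern, since your broth probably acts through turgor. Empty lanes could persuade you to abandon a correct hypothesis.

I would change the final culture before making the shock harsher. These mutants can withstand water after heart infusion, glucose-M17 or salted growth, yet lyse much more after unsalted glucose-yeast extract broth. We don't know which property of that broth is responsible.

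Make it with 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4, per liter. Raise starters in glucose-M17, dilute both a hundredfold into the new broth, and repeat your shock at an OD600 of about 0.5. Reserve NaCl, at 0.05–0.2 M, for companion mutant cultures, whose bands should fade as the defect is rescued.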